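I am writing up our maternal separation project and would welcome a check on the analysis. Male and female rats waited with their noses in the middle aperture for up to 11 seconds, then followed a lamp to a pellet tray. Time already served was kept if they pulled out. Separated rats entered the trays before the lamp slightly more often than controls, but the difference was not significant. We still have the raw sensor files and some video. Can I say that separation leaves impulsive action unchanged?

So far, you can say only that completed premature responses did not detectably differ. Rats pull out and come back several times more often than they go all the way to a tray, and your effect could lie in those canceled movements.

1. Find every exit preceding the lamp. Label it an initiation if the rat quickly returns without visiting a tray, or a false alarm if it enters a tray early.

2. Hide the group labels and plot exit durations. Use your video to choose cutoffs for sensor noise and wandering, taking care to preserve brief real exits.

3. Leave out correction trials. For each animal, divide each event total by the trial count, keeping repeats within a trial.

4. Choose a boundary between short and long scheduled waits before unblinding. Model both rates by rearing group, wait category and their interaction, allowing for sex, litter and repeated observations. Watch the long waits particularly, and check that a few rats are not responsible.

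Publish both results whichever way they fall. Extra initiations could partly reflect hyperactivity, which needs its own test.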